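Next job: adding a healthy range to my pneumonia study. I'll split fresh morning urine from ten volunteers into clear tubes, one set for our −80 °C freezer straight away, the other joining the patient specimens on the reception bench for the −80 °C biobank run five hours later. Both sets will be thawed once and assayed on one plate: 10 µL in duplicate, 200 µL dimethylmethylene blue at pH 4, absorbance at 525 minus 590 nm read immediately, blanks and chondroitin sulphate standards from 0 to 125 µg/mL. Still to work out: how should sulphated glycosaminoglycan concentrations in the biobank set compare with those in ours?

If your healthy range turned out wrong despite good blanks, standards and duplicates, the fault would probably lie in something that happened to the urine before it reached the plate. The standards never sit on the reception bench, and duplicates share their tube's history.

The obvious candidate is breakdown during those five hours in warmth and light. To lower the signal, the chains would have to lose sulphate or be cut into fragments too short to bind the dye well. Urinary glycosaminoglycans, mostly chondroitin sulphate with some heparan sulphate, don't hydrolyse appreciably at urine pH and room temperature. They also absorb essentially no visible light, and indirect damage through urinary pigments should be slight indoors. Urine contains some hyaluronidase, but it prefers more acidic conditions, and a few cuts would leave most dye binding intact. Bacterial digestion would need a substantial population of suitable organisms, which is unlikely to develop in fresh, healthy urine in five hours.

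The other step your controls can't see is thawing. Frozen urine often deposits salts and uromodulin, which could carry down some glycosaminoglycan and give matching but low duplicates. However, both sets are frozen and thawed once, so there is little reason for this to separate them. Bringing every tube to room temperature and mixing well before pipetting should keep any loss small.

I would expect the biobank set to give essentially the same concentrations as your immediately frozen set. Pairs should agree within ordinary assay scatter, roughly 10%, or somewhat more for dilute urines near the bottom of the curve, with no consistent downward shift. Differences between volunteers should be much larger than differences within pairs. Go ahead as planned, and use the biobank set for the healthy comparison, since it shares the patients' handling.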